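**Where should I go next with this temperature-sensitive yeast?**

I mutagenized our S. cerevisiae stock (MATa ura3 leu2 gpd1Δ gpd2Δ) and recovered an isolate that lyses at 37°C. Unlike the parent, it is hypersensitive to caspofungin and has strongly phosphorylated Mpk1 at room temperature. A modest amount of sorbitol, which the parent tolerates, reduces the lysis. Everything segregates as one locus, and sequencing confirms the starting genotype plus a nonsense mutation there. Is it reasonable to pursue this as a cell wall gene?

Most people would complement the mutation and then examine the wall, and that is the right course for your isolate.

The same phenotypes can mislead when a mutant accumulates glycerol. Turgor then rises, the cell fortifies its wall in response, and a gene for glycerol export gets mistaken for one that builds the wall. However, your stock lacks both GPD1 and GPD2, so the synthesis that feeds this buildup is already blocked. Removing those two genes is how one tests whether glycerol is to blame, and your phenotypes arose without either. A single deletion would have left the question open.

Put the wild-type gene back on a centromeric plasmid and confirm that it corrects the lysis, drug sensitivity and Mpk1 signal. Then measure glucan, mannan and chitin, and localize the protein. Use the unmutagenized stock as your reference throughout, and keep the sorbitol modest because that background is osmosensitive. A wall defect is a sound working interpretation, and these experiments will help show how directly the protein contributes to assembly.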